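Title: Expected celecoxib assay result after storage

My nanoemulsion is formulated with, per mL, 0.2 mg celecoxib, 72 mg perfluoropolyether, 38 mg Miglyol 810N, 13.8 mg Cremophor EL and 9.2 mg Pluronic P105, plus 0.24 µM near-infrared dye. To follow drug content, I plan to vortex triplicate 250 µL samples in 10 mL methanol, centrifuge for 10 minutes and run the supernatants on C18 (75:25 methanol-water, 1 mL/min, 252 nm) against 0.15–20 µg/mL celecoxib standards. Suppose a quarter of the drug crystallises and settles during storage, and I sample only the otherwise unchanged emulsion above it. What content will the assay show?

Methanol would dissolve any celecoxib crystals in the sample and count them as drug content, but here they have settled and you sample above them. The aliquot therefore contains only the three quarters still in the emulsion, or 0.15 mg/mL.

Each 250 µL holds 37.5 µg, which in about 10.25 mL gives roughly 3.7 µg/mL, compared with 4.9 µg/mL for fresh material. Both lie comfortably within your standards.

The perfluoropolyether won't dissolve in methanol and will spin down, but it could only lower recovery if it carried drug with it. Celecoxib is very soluble in methanol and barely soluble in that fluorous phase, which amounts to only about 10 µL, so the loss is negligible. The dye is diluted to about 6 nM, and the oil and surfactants absorb little at 252 nm.

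After correction for dilution, the assay will show about 0.15 mg/mL, or 75% of the starting content, correctly reflecting the loss from the emulsion.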